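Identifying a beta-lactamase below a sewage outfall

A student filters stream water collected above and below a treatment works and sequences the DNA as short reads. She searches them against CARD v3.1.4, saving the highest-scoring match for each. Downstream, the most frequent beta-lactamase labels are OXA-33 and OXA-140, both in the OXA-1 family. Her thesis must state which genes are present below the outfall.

The usual approach treats each label as a gene, but here it counts one gene as two. In this release, OXA-33 and OXA-140 are shortened duplicates of OXA-4. Calling both OXA-1, the familiar family member, would also ignore their sequences.

Align the reported references against their entire family, checking length as well as identity. Merge each wholly contained entry with its full-length allele, keeping every candidate if several contain it. Then assemble each sample and compare the predicted genes with complete references. Name OXA-4 only when the whole gene distinguishes it from its relatives.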